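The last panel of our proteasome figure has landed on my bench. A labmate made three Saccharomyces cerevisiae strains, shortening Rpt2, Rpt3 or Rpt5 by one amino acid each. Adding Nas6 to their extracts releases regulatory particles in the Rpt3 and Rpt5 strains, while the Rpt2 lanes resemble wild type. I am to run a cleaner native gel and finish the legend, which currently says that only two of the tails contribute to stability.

A cleaner gel cannot justify that legend. A single-residue truncation exposes the roles of Rpt3 and Rpt5 but misses the smaller contribution of Rpt2, which shows only once its whole HbYX motif is gone. So the panel needs an Rpt2 strain missing the last three residues. I needn't fear empty lanes, since such cells still make ample 26S for this purpose. I'll repeat the Nas6 titration in ATP beside wild type, going up to 10 µM if necessary, and score doubly capped loss together with free regulatory particle gain.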